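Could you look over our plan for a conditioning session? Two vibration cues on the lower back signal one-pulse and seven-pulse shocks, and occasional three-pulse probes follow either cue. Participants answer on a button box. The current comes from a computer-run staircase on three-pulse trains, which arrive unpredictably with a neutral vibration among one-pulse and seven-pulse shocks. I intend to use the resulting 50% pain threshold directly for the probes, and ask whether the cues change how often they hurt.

Use that threshold as it stands. Probes tend to overshoot when people adjust the current themselves and later receive it unpredictably among painful trials. In your design, the computer already controls the staircase, with the same train length, uncertainty and painful neighbours as at test. There is no change of context to compensate for, and lowering the current would risk making the probes too weak.

1. Explain the rating scale, with −50 for no sensation, 0 for pain threshold and +50 for the worst imaginable pain. Count ratings above zero as painful throughout.
2. Run the staircase as planned, within your approved current limits. Step down after a painful three-pulse train and up by the same amount after a non-painful one. Average the reversal currents once it has settled.
3. At that current, confirm that one pulse is felt without pain and that seven are painful but tolerable. Lengthen the painful train if necessary.
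4. Deliver the three-pulse probes at the same current, identically for both cues, at unpredictable positions among the conditioning trials.
5. Do an ordinary pilot of the whole session. Calculate the fraction of probes rated painful for each cue, and check that the average of the two is near one half.
6. Repeat the staircase between blocks, because thresholds drift. Keep the same mixture of shocks during those repeats, and record current, mean ratings and fraction painful by block.
7. For each participant, subtract the fraction painful with the safe cue from the fraction painful with the pain-paired cue. Report the mean difference with its confidence interval.

That paired difference answers your question. Either cue's distance from 50% would be a poorer measure, since it also includes ordinary error in the threshold estimate.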